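A bat leaving a chilly roost at dusk may still have cold skin. Ecologists who take that reading as its normal warm temperature set their threshold for torpor too low, and overlook hours of energy-saving chill.

Cell biologists have a counterpart. Certain drugs against the signalling protein AKT lower its abundance, by an unknown route, so the proportion carrying a phosphate tag rises more than the tagged amount does. In each case, a supposed fixed point is part of the response.

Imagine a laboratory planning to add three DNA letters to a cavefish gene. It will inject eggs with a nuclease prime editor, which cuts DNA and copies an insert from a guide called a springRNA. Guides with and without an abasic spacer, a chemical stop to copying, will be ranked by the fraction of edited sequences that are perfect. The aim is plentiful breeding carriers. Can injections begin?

Here too the point of comparison can slide and distort the verdict. Edited sequences stand where total AKT did: remove some botched edits, and perfect ones look commoner without becoming more numerous. The winning guide might supply no extra carriers.

Zebrafish embryos give grounds for that suspicion. The spacer reduces copying into the guide's structural scaffold but, in contrast to cultured human cells, they show no detectable gain in perfect insertions. Several times more come from a pegRNA, a guide with a short arm matching the DNA beside the cut. To find out whether cavefish agree, the laboratory should add a guide with an arm of about 13 letters, sequence about ten embryos separately per design, and choose by perfect sequences as a fraction of all sequences, including unedited ones.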